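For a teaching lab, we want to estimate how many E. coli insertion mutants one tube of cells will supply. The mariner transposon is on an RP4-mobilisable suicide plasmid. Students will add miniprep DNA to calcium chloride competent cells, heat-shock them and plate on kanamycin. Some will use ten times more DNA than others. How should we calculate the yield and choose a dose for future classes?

Start from what makes a colony. A cell must take up the plasmid, acquire an insertion and remain able to grow. With N starting cells, the yield is Y = N × s × e, where s is the fraction surviving and e is the edited fraction of those survivors.

In an RP4 mating, adding donors can reduce s sharply, because their transfer machinery harms recipients without entry exclusion. That is the reason for putting trbK in a transposon. Here the DNA enters by heat shock from a miniprep. No donor is present at any dose, so that loss cannot occur and trbK has no job to do.

The ordinary calculation therefore applies. Let the cells recover for an hour, and plate a volume v from a total volume V after diluting by a factor d. If C colonies grow, Y = C × d × V/v. Divide Y by the micrograms of DNA added to obtain the efficiency, and include a tube without DNA to check selection.

Keep the existing plasmid, and use the smallest dose that supplies enough colonies for the class.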